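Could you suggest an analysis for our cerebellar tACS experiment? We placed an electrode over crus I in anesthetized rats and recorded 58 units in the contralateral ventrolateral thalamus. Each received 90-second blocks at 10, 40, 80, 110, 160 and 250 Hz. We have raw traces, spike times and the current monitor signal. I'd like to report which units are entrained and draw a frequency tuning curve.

Measure locking on doubled phases as well as ordinary ones in all six blocks. From each unit's N spike phases, obtain PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|, then base responsiveness on whichever is higher. Cerebellar stimulation often concentrates thalamic spikes in two clusters 180° apart, whose vectors cancel until you double the angles. Your 80 and 110 Hz blocks are the likeliest to be underrated.

Then proceed as follows.

1. Inspect histograms for each unit and block, since shape changes with frequency.
2. Remove a moving cycle-averaged artifact template and check waveforms around the cycle. Leftover harmonics or spikes lost at both current extremes can fake two clusters.
3. Require the higher score to exceed 4.2/√N, a conservative threshold, and confirm that nearby thresholds tell the same story. Verify chance levels with false periods unrelated to the stimulus or its harmonics, allowing for six tests.
4. Count a significant block as bimodal when PLV2 exceeds PLV1.
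5. Draw both tuning curves and the bimodal fraction. Their heights aren't interchangeable, because PLV2 needs peaks half as wide for the same score.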